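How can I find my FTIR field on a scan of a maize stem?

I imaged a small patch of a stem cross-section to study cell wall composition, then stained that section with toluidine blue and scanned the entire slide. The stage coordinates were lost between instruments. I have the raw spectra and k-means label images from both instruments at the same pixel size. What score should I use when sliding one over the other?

Empty slide is the one class you can recognize in both images beforehand. Plain mutual information (MI) ignores that correspondence, even when background has its own label, so windows mixing stem and glass can win.

Mark background using low raw integrated absorbance and near-white stain pixels, and recluster only the tissue. Then maximize restricted mutual information, MI + m·log(1−α) + b·log(1 + αm/b), with α = 0.25 and base-2 logarithms throughout. Here m and b are the fractions of pixels that are background in exactly one image and in both. Drop the last term if b = 0. The evidence comes from other tissues, so check that your vascular bundles align.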